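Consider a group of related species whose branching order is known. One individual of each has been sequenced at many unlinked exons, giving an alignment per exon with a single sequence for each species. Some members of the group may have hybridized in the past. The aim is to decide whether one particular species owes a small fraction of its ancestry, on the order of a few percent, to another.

A lineage follows the introgression route with probability φ, so small φ marks few loci. Incomplete lineage sorting and other gene flow also shape genealogies, while single sequences constrain population sizes poorly. Plausibly, then, changing species or modelled events can reverse a decisive bpp verdict, though the cause is unproven. Hence fit triplets, sets of about five, and all species, the latter two with and without major events elsewhere. Under a uniform prior, compute B ≈ Prior(φ<0.01)/Posterior(φ<0.01) for each. Require B>100 throughout, and treat disagreement as unresolved.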